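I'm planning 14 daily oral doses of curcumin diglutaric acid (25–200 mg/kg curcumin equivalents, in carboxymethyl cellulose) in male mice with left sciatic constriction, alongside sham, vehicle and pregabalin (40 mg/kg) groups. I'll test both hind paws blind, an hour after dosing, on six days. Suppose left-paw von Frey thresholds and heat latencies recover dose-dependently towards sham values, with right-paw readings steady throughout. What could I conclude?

Both readouts depend on a mouse withdrawing its paw, so I first wonder whether sedation or motor impairment an hour after dosing could look like pain relief. That is a familiar possibility with pregabalin. But an effect large enough to bring an injured paw close to sham values should also raise thresholds or lengthen latencies on the right. Those readings stay steady, so, provided they are below the test cut-offs, general sluggishness or numbness is an unlikely explanation.

Could the injury simply be resolving, or the mice becoming used to testing? Hypersensitivity after sciatic constriction normally lasts for weeks, and the injured vehicle group shares the same elapsed time, gavage and handling. Neither recovery nor habituation would sort itself by dose. Agreement between mechanical and thermal tests adds to my confidence.

I also consider what the timing lets me claim. Every measurement comes an hour after a dose, so it could reflect an acute action, a cumulative one or both. That leaves the benefit intact, but does not show that the nerve has healed or that relief outlasts treatment.

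I would conclude that oral curcumin diglutaric acid dose-dependently reduces mechanical allodynia and heat hyperalgesia in male mice with sciatic constriction, relative to vehicle, without detectably changing normal withdrawal responses in the opposite paw. Pregabalin provides a benchmark for the size of that effect. If you also want to claim lasting benefit, add pre-dose and washout readings. An anti-inflammatory mechanism or superiority over curcumin would need its own measurements, but the antihypersensitivity conclusion stands on the design you have.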